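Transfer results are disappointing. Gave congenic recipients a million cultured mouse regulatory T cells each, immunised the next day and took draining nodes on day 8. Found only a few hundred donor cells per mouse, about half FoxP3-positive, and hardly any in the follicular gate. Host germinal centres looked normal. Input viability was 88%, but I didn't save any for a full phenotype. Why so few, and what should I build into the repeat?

Your yield is not unusual. Only a small fraction of transferred cells reaches any one node, and if yours were polyclonal, very few would recognise the antigen. Cultured Tregs also survive poorly after IL-2 withdrawal and may have lost the CD62L needed for node entry. The normal host germinal centres show that immunisation worked.

The 50% FoxP3 could reflect instability, which is common in TGF-β-induced Tregs, or outgrowth of contaminating cells. Without the input phenotype, you cannot tell which.

For the repeat, save an aliquot for FoxP3, CD25, CD62L, CCR7 and CXCR5. Sort on a FoxP3 reporter if available, add a division dye and transfer 2 to 5 million cells. Include freshly isolated Tregs as a comparator, ideally co-transferred with a distinct congenic marker, since they are more stable and better Tfr precursors. If you use induced Tregs, vitamin C during differentiation helps stabilise FoxP3.

Examine spleen, draining and non-draining nodes on days 2 and 8, using counting beads and acquiring the whole draining node sample. Low numbers everywhere early suggest poor survival or injection, cells mainly in spleen suggest poor homing, and persistence without division suggests little antigen recognition. Set the follicular gate on host cells.

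If follicular donors remain too scarce, try antigen-specific Tregs with matching immunisation, or Treg-depleted recipients, accepting that depletion alters the response. If your input lacks CXCR5, you could also culture naive cells for 3.5 days with only TGF-β, anti-IFN-γ and anti-IL-4, since added IL-2 suppresses CXCR5. Sort the CXCR5+FoxP3+ cells and pilot them first, as their homing and stability after transfer are uncertain.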